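When you overexpress a full-length Hedgehog (Hh)-Renilla luciferase fusion in Drosophila S2 cells, cholesterol supply limits its self-cleavage in unsupplemented medium. Adding cholesterol concentrate increases both cleavage and secretion, without increasing secretion of truncated HhN fusions. Using ordinary medium therefore costs you mature protein, and your choice of medium shifts any comparison between Hh and HhN.

Cholesterol is a reactant in the cleavage and becomes the mature protein's membrane anchor. Only the processed fusion is detectable in the medium, so extra cleavage likely explains the extra secretion, although the concentrate's lipids or carrier could also help release anchored Hh. Either way, supplementing improves the harvest.

Ordinary medium remains right for producing HhN alone. For overexpressed untagged Hh in fly cells, the benefit is not established, but supplementing is cheap enough to do anyway. In mammalian cells, which make their own cholesterol, compare cultures with and without it first.

One workable recipe is complete Schneider's medium with Gibco cholesterol concentrate at 1× (4 µL of a 250× stock per mL). With a metallothionein promoter, grow cells in this medium for five days, then induce for 36 hours in fresh medium containing 1× cholesterol and 100 µM copper sulfate. Whether pretreatment adds anything over supplementing at induction is not established.

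Do not assume that supplementing eliminates precursor. Blot lysates and calculate the processed fraction, f = processed/(processed + precursor). The processed fusion runs near 56 kDa, below the precursor. To tune the dose, try 0, 0.5×, 1× and 2×, and choose the lowest at which f plateaus and cells stay healthy.

If you measure secretion as R = medium activity/lysate activity, luminescent precursor inflates the denominator, so a low R alone does not demonstrate retention by the anchor. Provided both forms are equally luminescent, R/f gives release relative to mature cellular protein. When lysates contain essentially no precursor, plain R is right. Do not treat HhN as a freely secreted baseline, because in these cells it accumulates in the endoplasmic reticulum and Golgi. If your question concerns the release mechanism, include a carrier-only control. If carrier also raises release, you cannot assume that cleavage explains the whole gain.

Whenever you overexpress full-length Hh in S2 cells, add cholesterol, keep it present throughout expression, and give the same dose to every construct you compare.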